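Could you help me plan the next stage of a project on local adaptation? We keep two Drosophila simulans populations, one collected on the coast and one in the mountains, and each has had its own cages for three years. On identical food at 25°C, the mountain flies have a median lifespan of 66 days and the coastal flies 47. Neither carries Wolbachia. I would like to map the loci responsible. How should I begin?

Most people would first repeat the assay with more flies and then set up mapping crosses. But repetition also reproduces the effect of any virus living in one set of cages. Nora virus spreads in feces and is common in laboratory flies that look healthy. In D. melanogaster, infection of one stock can make a genetically equivalent stock seem 30–60% longer-lived, and an ordinary-looking median of 45–60 days does not rule it out. Your gap is about 40%. The evidence for that range is thin and may not transfer to simulans, so check directly, allowing at least two generations.

1. Age flies from every cage for three weeks or more, since young flies may carry little virus. Run RT-qPCR for Nora and ideally Drosophila A, C, and sigma viruses. Include a positive control and a host reference assay that works in simulans.
2. If anything is positive, treat both populations alike. Give embryos three minutes in 3% bleach and two rinses of one minute each in distilled water. Try a small batch first to check hatching. Agents inside the egg, such as sigma virus, will remain.
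3. Allow bacteria to return from fresh food, or supply cultured commensals. Do not swap feces or used food from untested cages to even out the microbiota, as that could infect everything.
4. Test the descendants before collecting experimental flies. Clean stocks get reinfected, so transfer them separately and test old flies from every cohort too.
5. Measure at least three independent cohorts, with another clean simulans strain as a guide to normal lifespan on your food. Compare cohort medians by ANOVA with multiple-comparison correction.

If the coastal flies catch up, a removable agent is implicated, though you will not have proved which one. If the gap remains between populations that test clean, mapping becomes worth the effort.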